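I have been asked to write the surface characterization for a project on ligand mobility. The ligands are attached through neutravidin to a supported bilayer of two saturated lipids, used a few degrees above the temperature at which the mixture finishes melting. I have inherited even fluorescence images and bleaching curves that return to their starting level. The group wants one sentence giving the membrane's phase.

I should get atomic force micrographs of the same bilayer before and after protein coupling. Neutravidin binding can apparently create gel nanodomains this close to melting, so the bare mixture's melting range cannot settle the matter. Neither can my inherited data, because anchors travel around unresolved domains and still refill a bleached spot.

I'll scan 3 µm fields at the working temperature, add our normal protein loading, and scan again an hour later.

Next I need diffusion coefficients for our mixture, its neighbours and a fully fluid reference, all matched in support, anchors, loading and temperature. A brief, uniform circular bleach gives D = 0.224w²/t from its radius w and half-time t. Even a modest, repeatable drop below the fluid plateau would suggest obstacles.

Could new features just be clustered protein? I'll image the coated reference and see whether warming removes them reversibly. The gel interpretation is an inference from one lipid pair and linker, so those checks matter.

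For now, my sentence can only say that the ligands are mobile in connected fluid that may contain gel nanodomains.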